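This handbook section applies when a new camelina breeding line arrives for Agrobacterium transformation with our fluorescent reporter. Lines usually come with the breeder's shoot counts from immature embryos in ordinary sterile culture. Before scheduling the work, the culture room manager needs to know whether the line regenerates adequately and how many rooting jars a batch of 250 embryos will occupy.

1. Never reject a line on the breeder's counts alone. Inoculating pricked embryos can raise their shoot output two- to threefold, even where inoculating intact embryos changes nothing. Sterile culture can therefore badly understate capacity.
2. Dissect embryos of 1.2–1.6 mm at the mid-walking-stick stage, 12–14 days after pollination, and pre-culture for three days. Uniform staging keeps groups comparable.
3. Fill at least three dishes of 20 for pricking plus inoculation first, because this treatment matches real use. Match them with untreated, pricked-only and inoculated-only sets to expose the interaction.
4. Add a pricked, mock-inoculated set. The stimulation has limited support and could arise from media or handling.
5. Where pricking is due, make three to five hypocotyl punctures with a 0.3 mm needle directly before inoculation, so that wounds are fresh.
6. Submerge embryos for inoculation in Agrobacterium (OD600 0.3–0.6, 150 µM acetosyringone). Draw a 450 mbar vacuum for three minutes to aid entry, release gradually, rest twelve minutes and blot. Co-cultivate for 48 hours at 21°C without light.
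7. Culture on initiation, elongation and rooting media for four, two and four weeks respectively. Use 150 mg/L Timentin in all sets so that antibiotic exposure is equal. Omit hygromycin, which would mask regeneration capacity.
8. Record adventitious shoots per starting embryo, treating each dish as one replicate because its embryos share conditions. Compare the effect of inoculation with and without pricking.
9. Reserve jars for 250 times the combined yield, or about 750 unselected shoots until that yield is known. Confirm by counting at elongation before pouring.
10. Forecast selected batches separately, at around 15 PCR-positive plants per 100 embryos, because the multiplier does not apply there. Screen all regenerants, since most are escapes.
11. Repeat for each genotype or strain, since inoculation may depress regeneration in some.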